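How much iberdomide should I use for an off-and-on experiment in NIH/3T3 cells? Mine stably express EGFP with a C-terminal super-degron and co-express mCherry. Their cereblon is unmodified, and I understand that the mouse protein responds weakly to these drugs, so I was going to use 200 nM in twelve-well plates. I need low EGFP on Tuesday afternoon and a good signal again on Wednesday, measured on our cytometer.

Begin with 10 nM for 6 h. This tag works well with unmodified mouse cereblon, giving a half-life of around half an hour at that dose and leaving a little over a tenth of the signal.

Going to 200 nM buys little extra depletion and compromises the return. From 100 nM upward, EGFP reappears 3 h after washout but retreats by 6 h, and a second wash at 2 h is not expected to help. After 10 nM, you can expect approximately 70% of baseline by 3 h and about the same on Wednesday.

Nobody has pinned down the boundary between those doses, so include 1, 3 and 30 nM on your first plate. Rinse and refeed with drug-free medium, washing the vehicle wells too and keeping some wells on drug. Collect a pretreatment sample, then samples at 0, 3, 6 and 24 h after washout. Using geometric means from mCherry-positive cells, divide each (EGFP − background)/mCherry value by its vehicle counterpart. Settle on the lowest effective dose whose 6 h and 24 h values roughly match or exceed its 3 h value.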